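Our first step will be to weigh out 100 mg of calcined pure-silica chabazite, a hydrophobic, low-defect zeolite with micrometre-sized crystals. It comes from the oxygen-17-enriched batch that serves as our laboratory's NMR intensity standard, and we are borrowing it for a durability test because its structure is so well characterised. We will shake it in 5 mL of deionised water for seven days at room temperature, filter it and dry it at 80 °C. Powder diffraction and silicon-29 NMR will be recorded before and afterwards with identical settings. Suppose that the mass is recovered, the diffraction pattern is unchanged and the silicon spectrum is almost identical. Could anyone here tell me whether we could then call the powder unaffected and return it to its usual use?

Your three checks would tell you that the framework survived, but the powder's usual job depends on how much oxygen-17 it contains per milligram, so the question is whether that could change without their noticing.

Dissolution is a small concern. Even at the solubility of amorphous silica, roughly 0.1 mg per mL, your 5 mL would remove only about 0.5 mg. Lasting structural damage should show up as altered diffraction or additional silanol signal in the silicon spectrum, and retained water should be slight after drying such a hydrophobic solid.

Oxygen exchange is different. Water can open a Si–O–Si bridge to form two silanols, which can close again while leaving the water's oxygen in the framework. The structure ends up the same, but the label has left. Your sample contains about 1.7 mmol of silica, or 3.3 mmol of oxygen, against 280 mmol in the water, which is only 0.04% oxygen-17. With that roughly eightyfold excess, exchange would be almost entirely a loss. Diffraction cannot see it, and the silicon spectrum would change subtly at most. Even if the sample were 20% enriched and lost all its label, its mass would fall by only about 0.7%, which is within ordinary filtering losses.

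Hydrophobicity and a low defect count should slow exchange, but they do not guarantee protection. Zeolite frameworks can exchange oxygen with water at room temperature, water molecules fit through chabazite's windows, and a week allows ample time to diffuse through micrometre crystals. I am unsure how far exchange would go in your material, but even a few percent would bias every measurement calibrated against it.

So no, you could call it structurally intact, but I am confident those results would not qualify it as an intensity standard again. Run the durability test on unenriched chabazite if you can. If you must use this batch, keep the treated portion separate unless quantitative oxygen-17 NMR shows the same signal per milligram as the untouched stock.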